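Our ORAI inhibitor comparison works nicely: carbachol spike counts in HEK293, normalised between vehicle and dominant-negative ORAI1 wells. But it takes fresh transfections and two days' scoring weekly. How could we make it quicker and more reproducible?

Replace the dominant-negative wells with a full pharmacological block on every plate, such as 10 µM GSK-7975A preincubated for 30 minutes. That removes the transfections and their variability. Pore mutants may also leave enough influx for spiking despite a flat add-back, inflating your percent inhibition. Run both controls side by side twice, checking their floors against 5 µM gadolinium in buffer without phosphate, bicarbonate or BSA.

Then automate scoring. Segment cells with Cellpose and count spikes with SciPy's find_peaks, tuning prominence and spacing against recordings you've already scored before locking the settings. Exclude the first few minutes, when spikes run on stores, and treat wells as replicates within each day. Use one frozen cell bank and a fixed seeding density.

For many compounds, rank them first by thapsigargin add-back on a plate reader, then count spikes for the best, since potency can differ between the assays.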